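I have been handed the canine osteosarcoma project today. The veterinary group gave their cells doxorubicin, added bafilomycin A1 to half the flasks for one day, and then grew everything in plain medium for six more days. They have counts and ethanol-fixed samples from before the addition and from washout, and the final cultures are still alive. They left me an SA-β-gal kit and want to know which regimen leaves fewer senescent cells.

My first instinct is to count blue cells. But the color comes from a lysosomal enzyme, and bafilomycin can nearly erase it for a week after washout while cells remain large and rich in p21. I could report a loss that never happened. Requiring blue plus other markers would fail too.

I will therefore define senescence without it. After 24 hours of EdU, I will count EdU-negative cells that exceed the untreated 95th percentile for both area and p21. I need an antibody that recognizes dog p21.

For all three time points, I will also run propidium iodide and RNase on ethanol-fixed cells, locating 2C from untreated cultures. Cells above 4C divided by intact singlets gives the polyploid fraction, and multiplying by the flask count gives their number. I need both, since delayed diploid regrowth inflates the fraction.

The evidence comes mostly from one colon cancer line, and ploidy is only a proxy. I will check that my score roughly matches SA-β-gal after doxorubicin alone. If only the stain collapses after bafilomycin, I will suspect interference.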